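The lag shown by human UDP-glucose dehydrogenase purified from bacteria is easily mistaken for the enzyme's own behaviour. It actually comes from an inhibitory bacterial metabolite that stays bound through salt washes and dialysis.

Similarly, reporter cells carrying the sugar receptor dectin-2 and extra signalling adaptor glow without stimulation, probably because they detect sugars already in the culture. In both cases, adding nothing fails to produce an untreated sample.

**Exercise.**

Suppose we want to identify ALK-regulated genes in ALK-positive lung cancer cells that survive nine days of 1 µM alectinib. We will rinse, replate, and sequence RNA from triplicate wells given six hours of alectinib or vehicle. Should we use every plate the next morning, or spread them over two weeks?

**Solution.** The reference sample has already met the treatment. Whenever that influence outlasts preparation, treating again changes little. Rinsing corresponds to dialysis, and vehicle wells to the unstimulated reporters. With ALK off in both arms, its genes would seem independent of it.

Spread the plates. Drug-free medium does not guarantee active ALK: phosphorylation remains suppressed a day after alectinib, possibly through drug retention, and returns by day 15. Unlike the enzyme, though, these cells change while you wait, losing their tolerance. Blot phosphorylated and total ALK on days 0, 1, 3, 7 and 15, beside parental and on-drug cells. Sequence the earliest pair whose vehicle wells show recovery, and recheck tolerance that day.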